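A hasty reader would call a Toxoplasma kinase unnecessary for gliding because triggering its destruction makes gliding no worse. In fact, the fluorescent destruction tag has already impaired movement, probably through bulk, so the control is itself defective.

Likewise, a light-driven pump can look inactive in frog eggs because a tag on its tail abolishes the current, possibly by obstructing it or hindering surface delivery. Both verdicts describe the fusion and get attributed to the native protein.

**Exercise**

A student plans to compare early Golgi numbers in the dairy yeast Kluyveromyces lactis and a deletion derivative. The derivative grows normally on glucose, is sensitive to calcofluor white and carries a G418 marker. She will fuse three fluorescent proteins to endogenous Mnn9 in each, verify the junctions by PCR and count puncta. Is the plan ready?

**Solution**

Her reporter is also working machinery, and loading machinery with extra bulk can reduce its output. Mnn9 takes the place of the kinase or pump, and its output is cell wall mannan. Calcofluor sensitivity suggests that the wall is already strained, so she might recover no strain, or only suppressed survivors.

In baker's yeast, normally growing ecm9Δ cells tolerate tagged Anp1 and Mnn9 poorly. They also hold less of both in the Golgi, which could mimic cisternal loss even with a redesigned tag. For her species, these are suspicions to check.

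She should first choose a marker outside the impaired pathway, ideally one already tagged in her mutant, like Yol107w in ecm9Δ. She should transform both strains in parallel with a known taggable control locus, confirm the compartment in wild type, and measure total and punctate fluorescence before counting.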